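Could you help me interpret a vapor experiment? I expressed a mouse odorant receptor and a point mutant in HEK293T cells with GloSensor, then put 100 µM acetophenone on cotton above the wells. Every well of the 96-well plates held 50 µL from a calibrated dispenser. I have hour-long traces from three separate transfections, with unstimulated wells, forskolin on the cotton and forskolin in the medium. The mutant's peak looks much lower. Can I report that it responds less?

A low peak in a vapor assay can be misleading when some wells hold less medium, because a thin layer weakens the luminescent response even though odorant has less distance to travel. Your wells all held 50 µL, so that explanation does not apply. Make the ordinary comparison with the data you have.

1. Confirm that forskolin on the cotton produced no response. It is nonvolatile, so a signal would suggest dripping or contact.
2. For each construct, subtract its unstimulated trace from its acetophenone trace, point by point, and take the maximum.
3. Average replicate wells within each transfection, and divide the mutant's peak by the wild type's.
4. Look over the baselines and direct forskolin responses to confirm that both sets of cells report cAMP comparably.
5. Present the three ratios with their mean and spread.

If the controls behave and the reduction repeats, report that the mutant responds less at this dose. You do not need a volume series for that claim. Distinguishing altered sensitivity from lower surface expression would take further measurements.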